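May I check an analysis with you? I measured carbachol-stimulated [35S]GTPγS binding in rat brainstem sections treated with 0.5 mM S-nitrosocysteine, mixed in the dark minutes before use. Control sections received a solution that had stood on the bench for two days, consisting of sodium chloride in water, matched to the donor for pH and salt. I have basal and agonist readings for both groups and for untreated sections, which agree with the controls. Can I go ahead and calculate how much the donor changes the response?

Yes, you can. A two-day-old control is a concern when it began as S-nitrosocysteine, because that donor, left in light and air, can become a broad inhibitor of receptor-stimulated binding. Your bottle held only salt water, so there was no donor to decompose, and the donor you did apply was fresh. You have no aged stock to investigate.

Proceed with the ordinary calculation. Subtract each group's basal binding from its agonist binding, then divide the donor group's difference by the untreated difference and multiply by 100. Use the donor group's own basal value, since fresh S-nitrosocysteine can raise it. Calculate the vehicle group the same way and show it alongside. A donor value above 100 means that the muscarinic response was enhanced. Summarize across animals and report the variation.

That answers your question about the size of the change. If you later want to assign a mechanism, the usual next steps are reversal with 1 mM dithiothreitol during labeling, a second fresh S-nitrosothiol, and comparison with nitroprusside and 8-bromo-cGMP.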